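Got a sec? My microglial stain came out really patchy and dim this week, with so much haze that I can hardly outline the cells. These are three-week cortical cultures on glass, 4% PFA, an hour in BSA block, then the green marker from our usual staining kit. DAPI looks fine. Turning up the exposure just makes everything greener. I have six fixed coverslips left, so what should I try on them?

My best bet is that the marker is binding poorly, so extra exposure mostly amplifies the background from a dense, older culture. Check the tube first, because the fix depends on whether it is a lectin or an antibody.

If it's isolectin B4, check for a tired aliquot or a lack of calcium, which it needs to bind. Use fresh stock at 5 to 10 µg/mL in Tris-buffered saline with 1 mM calcium chloride, for two hours at room temperature. Even good IB4 can label only round, activated microglia brightly in mixed rat cultures, leaving ramified ones lost in a haze that probably comes from astrocytes. If it's an Iba1 antibody, I'd suspect access, since you didn't mention permeabilizing and DAPI gets in regardless. Give it 0.2% Triton X-100 for 10 minutes, block, and incubate overnight at 4°C.

The other candidate is autofluorescence, which is strong in green and worsens with culture age and old or prolonged fixation. Look at one spare coverslip in buffer before staining it, using this week's settings. If it already glows, try 100 mM glycine for 15 minutes, although moving to far-red will help more. If it's dark, the haze comes from the staining or mounting. While you're there, check by phase contrast that the cell layer is intact.

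Keep that coverslip as your unstained control. Stain the second with fresh marker under the conditions above, and the third the same way at half the concentration, to see whether excess reagent causes the haze. On the fourth, use rabbit anti-Iba1 at about 1:500 after Triton and 5% serum block, followed by a far-red secondary at 1:500. If your marker is IB4, add it to this one too, and use Iba1 for total counts if it reveals branched cells that the lectin misses. Hold the last two in PBS at 4°C for whichever works best.

Spin the reagents before use, wash three times for five minutes, and keep the coverslips wet throughout, since even brief drying gives patchy haze. If only the far-red stain works, switch to it. If that also shows few cells against a clean background, this prep may simply be low in microglia, which is common in serum-free cultures.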